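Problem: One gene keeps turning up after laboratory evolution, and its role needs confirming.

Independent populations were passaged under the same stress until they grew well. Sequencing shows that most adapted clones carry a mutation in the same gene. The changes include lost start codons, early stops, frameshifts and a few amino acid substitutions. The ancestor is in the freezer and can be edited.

Solution: Rebuild several exact mutations, including a missense change and an apparent null, at the ancestor's native locus. Compare them with the ancestor and evolved clones on the selecting medium. An allele is sufficient if its reconstruction matches its evolved clone.

Use a deletion only as an extra comparator. Mutations that look destructive may leave residual or altered function, so a deletion can be sensitive where they are resistant, even while matching them on related stresses and reporters. Deletions often do mimic such alleles, but a sensitive deletion cannot exclude your gene.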